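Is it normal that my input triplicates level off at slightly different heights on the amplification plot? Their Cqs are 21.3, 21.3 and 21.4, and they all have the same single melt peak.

Yes, that's normal. Plateau height varies with small differences in well optics, volume and how the reaction runs out, while Cq is measured earlier, during exponential amplification. A 0.1 cycle spread with the same single melt peak is excellent, so average all three and carry on.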